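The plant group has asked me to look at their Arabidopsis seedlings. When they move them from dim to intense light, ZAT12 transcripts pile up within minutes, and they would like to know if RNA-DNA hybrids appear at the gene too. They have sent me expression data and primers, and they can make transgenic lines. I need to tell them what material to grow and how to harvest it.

Most people would purify DNA, precipitate with S9.6 and trust a negative if a known locus came up. But that locus can't vouch for newly induced hybrids, which may disintegrate during extraction. I'll request tagged nuclear RNase H1 and empty-vector lines for R-ChIP. We'll formaldehyde-fix seedlings under each light condition, shear chromatin, capture the tag and quantify ZAT12. Light-dependent binding above intergenic DNA and the illuminated empty-vector line would indirectly support hybrids. I'm extrapolating from sparse yeast work, so I'll also test unfixed siblings with S9.6.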